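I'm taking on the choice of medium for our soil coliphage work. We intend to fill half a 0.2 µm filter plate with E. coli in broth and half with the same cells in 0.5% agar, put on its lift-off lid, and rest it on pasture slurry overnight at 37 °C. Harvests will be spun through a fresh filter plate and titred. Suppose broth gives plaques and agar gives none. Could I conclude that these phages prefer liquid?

Both halves share a cover, which feels like a fair test. But they also share an unsealed top and a permeable base above the sample's level. Small volumes kept that way can lose liquid in spite of the reservoir, probably to the air, by drainage or both, and a shared fault needn't hurt two treatments equally.

In this system it doesn't, at least for the one phage-host pair on which the evidence rests. Under a loose lid broth still yields phage, at reduced titre, while soft agar yields none. The lid alone could thus create my whole result, and I'd abandon a medium that greatly improves the yield of some phages.

I need to make the comparison with every well sealed under adhesive PCR film, firmly attached at each rim and unvented. Neither phage entry nor enrichment depends on that air gap. I'll check volumes at both ends of the run, and confirm amplification in both media over a reservoir holding a known phage at 10^6 PFU/mL. At harvest, agar wells get 100 µL of phage buffer before the spin at 2,000 × g for 10 minutes, and I'll correct for that dilution. I'll credit a difference to the medium only if the sealed wells have stayed full.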